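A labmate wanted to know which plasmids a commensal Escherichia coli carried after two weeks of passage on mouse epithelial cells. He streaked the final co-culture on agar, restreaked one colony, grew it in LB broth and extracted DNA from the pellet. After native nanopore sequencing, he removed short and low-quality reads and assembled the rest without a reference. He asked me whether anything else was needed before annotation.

Sequencing reads come from whatever DNA enters the extraction tube. When a whole co-culture is lysed, most of that DNA can be mammalian, and some host repeats remain even after alignment against the host genome. Those leftovers can snarl an assembly or pose as plasmids. In that setting, it pays to select reads carrying Dam 6-methyladenine, which marks them as bacterial.

Here the tube held a broth culture grown from a purified colony. Mouse cells do not grow on bacteriological agar or in LB, so there is no meaningful source of mouse DNA. His ordinary workflow is right. A methylation filter would have no host reads to remove and could discard real plasmids that are short or have few Dam sites.

I told him to proceed with the usual checks. He should estimate depth as retained bases divided by expected genome size, inspect the graph, polish the contigs and confirm that reads span each circular junction. He can then annotate, bearing in mind that the plasmid list describes the colony he picked.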